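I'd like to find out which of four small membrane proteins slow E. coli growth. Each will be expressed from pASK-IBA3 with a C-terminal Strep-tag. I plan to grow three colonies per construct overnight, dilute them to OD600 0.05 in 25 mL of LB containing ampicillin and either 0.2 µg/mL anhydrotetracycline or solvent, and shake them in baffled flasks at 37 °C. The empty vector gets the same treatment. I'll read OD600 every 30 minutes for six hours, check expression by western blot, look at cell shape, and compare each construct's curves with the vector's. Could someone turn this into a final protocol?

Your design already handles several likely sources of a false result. A control can expose an artifact without curing it, though. If induction slowed the vector itself, could you still recognise an inhibitory insert? You might not, because two burdens on growth need not add up. Whether that slowing occurs can be judged only from limited experimental evidence, and no general principle predicts it. Empty pASK vectors can inhibit growth when induced at inoculation, yet tend to leave it alone when induced around OD600 0.5. Plasmid-free cells give no warning of this.

I would therefore change the timing. Start three cultures of each strain at OD600 0.05 in LB with ampicillin at 37 °C, grow them to 0.5, and divide each between 0.2 µg/mL anhydrotetracycline and solvent. Follow OD600 half-hourly for four hours, keeping the western and microscopy. Compare each construct with the vector by the doublings lost over the first two hours of induction. Hosts may differ, so first check that the vector grows equally well in both flasks, and induce later or more gently if it does not.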